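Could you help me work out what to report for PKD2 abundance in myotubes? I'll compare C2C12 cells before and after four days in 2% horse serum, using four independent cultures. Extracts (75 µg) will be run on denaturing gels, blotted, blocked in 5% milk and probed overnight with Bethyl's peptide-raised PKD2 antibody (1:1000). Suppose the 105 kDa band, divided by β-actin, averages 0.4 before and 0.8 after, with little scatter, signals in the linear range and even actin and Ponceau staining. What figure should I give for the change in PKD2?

The normalised signal rises from 0.4 to 0.8, and that ratio reflects PKD2 abundance provided that the band is PKD2 and the denominator is stable.

The antibody could conceivably recognise the related PKD1 or PKD3. However, an isoform-directed peptide antibody is normally raised against a divergent sequence, and PKD1 usually runs higher, near 115 kDa. PKD3 runs closer, but to explain the whole increase it would have to add a signal equal to the entire starting band. Nothing described suggests cross-reaction on that scale.

The switch to horse serum can also lower β-actin as the cells adopt muscle isoforms, which would inflate the ratio. Actin would have to halve to create this result, and the even actin and Ponceau staining exclude that. Although 75 µg is a heavy load, the signals are in the linear range, so saturation is not concealing a fall.

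Milk contains phosphoproteins and biotin that can interfere with phospho-specific or streptavidin detection. Neither is described here, and denaturation should expose the peptide epitope equally in both sets of extracts.

The figure to report is a 2.0-fold increase in PKD2 protein relative to β-actin (0.8 divided by 0.4), equivalent to a 100% rise after four days of differentiation, with the spread from the four independent cultures.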